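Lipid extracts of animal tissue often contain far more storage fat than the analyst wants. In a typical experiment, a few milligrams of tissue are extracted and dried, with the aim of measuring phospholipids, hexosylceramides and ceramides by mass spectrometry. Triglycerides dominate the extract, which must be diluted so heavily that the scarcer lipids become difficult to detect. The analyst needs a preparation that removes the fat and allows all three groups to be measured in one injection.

Partition the extract once between two volumes of hexane and one volume of methanol containing 2% water, and measure that water accurately. This is enough to send most triglycerides and cholesteryl esters into the hexane while phospholipids and hexosylceramides stay in the methanol.

The familiar choice of 95% methanol falls short because ceramides partition much as cholesterol does. Compared with anhydrous methanol, expect to lose about a quarter of their signal at 2% water and more than half at 5%. Short chains offer no evident protection. Omitting water altogether, however, lets noticeable fat through.

1. Before extracting the tissue, add an internal standard for each class, including a deuterated ceramide. Standards correct for losses but cannot restore sensitivity.
2. To the dried extract from about 3 mg of tissue, add 2 mL of hexane and 1 mL of methanol containing 2% water by volume.
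3. Vortex three times for 30 seconds each, and centrifuge for five minutes.
4. Set the upper hexane layer aside, and dry the lower layer under nitrogen at 30°C.
5. Reconstitute with less dilution than the crude extract needed. This can improve ceramide detection despite the loss.

These expectations rest on limited evidence, so check them for your tissue, especially if it is very fatty or you change the solvent ratio. Partition pooled extract in triplicate at 0%, 2% and 5% water. For each class, calculate f = M/(M + H), where M and H are the amounts in methanol and hexane after correction for dilution and response. Confirm that the standards follow the endogenous lipids, and choose the least water that removes enough triglyceride.

If ceramide recovery is still poor, back-extract the hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but fat carryover must be rechecked. Avoid extra hexane washes, which should remove more ceramide.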